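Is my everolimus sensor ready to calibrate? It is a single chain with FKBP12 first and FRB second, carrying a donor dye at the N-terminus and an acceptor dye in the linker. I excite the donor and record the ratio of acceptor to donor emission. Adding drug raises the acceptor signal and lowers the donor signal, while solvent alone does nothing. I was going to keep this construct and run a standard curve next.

Yes, go ahead. Moving the tryptophan-rich domain forward and omitting the linker dye matter when the signal comes from releasing tryptophan quenching. In that design, a second dye can add quenching that binding never relieves.

You are reading energy transfer from a donor to an acceptor, so this is a FRET sensor and it needs both dyes. Keep the construct. Subtract blanks, correct for donor bleed-through and direct acceptor excitation, titrate everolimus to saturation, and fit the ratio with a four-parameter logistic curve.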